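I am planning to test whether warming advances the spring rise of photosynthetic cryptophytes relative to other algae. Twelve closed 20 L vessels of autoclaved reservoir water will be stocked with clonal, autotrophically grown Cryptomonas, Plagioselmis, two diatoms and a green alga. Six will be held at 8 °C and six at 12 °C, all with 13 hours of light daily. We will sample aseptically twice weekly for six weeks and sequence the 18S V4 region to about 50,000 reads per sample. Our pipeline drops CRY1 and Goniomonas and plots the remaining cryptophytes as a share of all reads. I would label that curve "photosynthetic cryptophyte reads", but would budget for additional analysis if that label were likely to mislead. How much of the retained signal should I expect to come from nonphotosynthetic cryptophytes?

Dropping CRY1 and Goniomonas would not guarantee a purely photosynthetic remainder in a field sample, because Cryptomonas itself includes colorless lineages that would pass your filter. In your vessels, though, such organisms would need a way in.

Your stocks are an implausible route. They are clonal and have been grown autotrophically, so both cryptophytes demonstrably photosynthesize. The reservoir water could originally have held colorless cells, but autoclaving kills them and their resting stages. Closed vessels and aseptic sampling leave little opportunity for later arrivals.

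Autoclaving could leave some DNA from those dead cells. However, it also heavily damages that DNA, and any surviving templates spanning V4 should be swamped by intact, multicopy ribosomal genes from your growing cultures. The organic matter it releases might feed bacteria carried with the stocks, and some cryptophytes can ingest bacteria or use dissolved carbon. A cell that supplements its diet that way is still photosynthetic, so your label would hold.

Could a stocked clone lose photosynthesis during the experiment? A mutant would have to arise, support itself heterotrophically and become common within six weeks. At 8 or 12 °C, with 13 hours of daily light and no added organic substrate, there are too few generations and no evident advantage for that to happen.

The sequencing has quirks of its own. Cryptophytes carry a second 18S gene in the nucleomorph, which some primers amplify, and ribosomal copy number varies among species. These can make read share differ from cell share, but the cryptophyte reads still come from photosynthetic cells, and your label explicitly says reads. Misassignment of diatom or green algal sequences should be negligible with five known, distinguishable members.

You should expect essentially none of the retained signal to come from nonphotosynthetic cryptophytes, with stray reads at most. I am very confident of this because you control which organisms enter the vessels. Keep the label "photosynthetic cryptophyte reads" and proceed without budgeting for additional analysis.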